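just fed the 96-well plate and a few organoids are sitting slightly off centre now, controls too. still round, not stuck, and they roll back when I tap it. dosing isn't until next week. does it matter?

No, it doesn't matter. Feeding stirs the medium and nudges free-floating organoids around, and yours are round and roll back when tapped, just as they should. There's no need to recentre them, so put the plate back in the incubator, feed as usual and dose next week as planned.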